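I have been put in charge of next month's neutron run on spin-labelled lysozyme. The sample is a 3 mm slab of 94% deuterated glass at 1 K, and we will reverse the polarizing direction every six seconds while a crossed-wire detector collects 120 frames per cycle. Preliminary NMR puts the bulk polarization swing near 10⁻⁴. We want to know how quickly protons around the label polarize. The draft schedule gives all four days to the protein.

These data arise by adding each frame to its counterpart from every previous cycle, so anything synchronized with the frames accumulates as faithfully as the protein signal. That includes periodic readout errors. Leaked beam can carry them along the wires into low Q, where they may hide or reverse our tiny change. Taking away the cycle mean removes only what stands still.

I will therefore give about half the schedule to matched solvent, with the microwaves, trigger, 120 frames, geometry and beamstop exactly as for lysozyme. Before either run, I will minimize leakage around the beamstop.

After scaling the runs together, I will subtract each one's cycle mean to get Z, then calculate C = (1/60)ΣZ cos(2πk/120) and S = (1/60)ΣZ sin(2πk/120) across frames k. The kinetics will come from the protein-minus-solvent differences in both coefficients, with higher harmonics only if residuals demand them.

I will not use a beam spot to normalize frames. For our slab, ΔT/T ≈ 0.1ΔP predicts only 10⁻⁵, so a much larger swing cannot be real transmission. I cannot assume that our detector resembles another, and the solvent will show what it does.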